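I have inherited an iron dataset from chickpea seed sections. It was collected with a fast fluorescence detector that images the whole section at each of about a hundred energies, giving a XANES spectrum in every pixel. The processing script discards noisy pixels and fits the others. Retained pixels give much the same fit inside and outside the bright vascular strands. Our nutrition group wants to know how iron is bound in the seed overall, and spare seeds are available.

Imaging everything feels like sampling everything, but the noise filter selects for iron just as a person choosing clean points would. The survivors outside the strands may be moderately enriched. Their agreement with the strands cannot tell me about the discarded pixels, which together might contain most of the iron.

First, and above all, I need bulk XANES of matched seeds to set against the strand spectrum. I will use a broad beam on intact material or prepare it frozen, since wet grinding could let iron change partners. Any statement about the whole seed will rest on that measurement.

Second, I will mark the retained pixels on the intensity histogram, corrected for thickness, and class them as high, moderate or low. This instrument gives me an advantage, because the weak spectra already exist. I can align the images and sum the rejected pixels to reach the dilute tissue.

Third, I will calculate w, the background-subtracted counts in the retained range divided by those of a whole representative section. For a species with fraction f in that range, f_bulk = w × f + (1 − w) × f_rest, where f_rest is its fraction elsewhere. If w were 0.3 and f were 0.9, the overall fraction could be anywhere from 0.27 to 0.97.

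Fourth, I will fit bulk and image spectra against the same iron standards on the same energy scale, and check the coordination with EXAFS.

Fifth, I will see whether a mixture of retained spectra reproduces the bulk. If so, my worry largely goes away. Otherwise, I have either missed a pool or altered the sample.

The evidence behind this worry is slim and concerns zinc in leaves, so I cannot predict the outcome. Pending these checks, the group gets fits for the retained pixels, their loading, and a statement that whole-seed speciation is undetermined.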